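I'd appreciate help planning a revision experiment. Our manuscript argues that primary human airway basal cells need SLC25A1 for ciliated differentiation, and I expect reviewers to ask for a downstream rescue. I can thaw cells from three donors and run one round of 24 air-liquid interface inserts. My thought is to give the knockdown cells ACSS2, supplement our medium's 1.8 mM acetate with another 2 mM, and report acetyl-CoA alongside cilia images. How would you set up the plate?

I would spend this round on citrate. The treatment you propose lowers ciliated differentiation beyond the knockdown's own effect. Total acetyl-CoA in basal cells will go up with ACSS2, and no higher with the extra acetate, but that increase cannot support a rescue claim.

1. Prepare four conditions per donor: scramble with empty vector, knockdown with empty vector, knockdown with SLC13A5, and knockdown with SLC13A5 and citrate-supplemented medium. Four conditions in duplicate across three donors fill your 24 inserts.

2. Treat the transporter as essential. Airway basal cells express almost none, and it is what lets the added citrate enter.

3. Use leftover transduced cells in ordinary wells to establish that the combination increases intracellular citrate.

4. After roughly three weeks at the interface, image one insert of each pair for ciliated area and extract the other for FOXJ1 mRNA. Compare conditions within each donor.

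Expect the transporter-only cultures to resemble the knockdown, and those also given citrate to land between knockdown and scramble. Present that partial recovery as your downstream rescue.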